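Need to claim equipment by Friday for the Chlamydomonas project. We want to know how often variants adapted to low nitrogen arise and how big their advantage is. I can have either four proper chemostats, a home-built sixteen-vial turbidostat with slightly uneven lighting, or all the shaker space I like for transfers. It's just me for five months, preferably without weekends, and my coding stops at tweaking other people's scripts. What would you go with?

I'd take the shaker space and run serial transfers. Estimating how often adaptation arises needs many independent populations, and flasks can be left over weekends.

- Start 24 populations from separate colonies, plus six controls in full nitrogen. Try 20 mL of TAP with a tenth or less of the usual ammonium, and spend two weeks confirming that nitrogen limits yield.
- Dilute about 1:32 on Mondays and Fridays if they regrow in time. That gives ten generations weekly, or about 140 in fourteen weeks, leaving a month for final assays.
- Mix two distinguishable, equally fit strains in each flask and measure their ratio weekly. The timing and slope of sustained shifts estimate establishment rate and advantage. Use one mating type, since nitrogen starvation induces gametes.
- Randomise flask positions at each transfer, archive regularly, and compete evolved clones against the ancestor. Test recovery from freezing early.

Slopes need only simple regression, but get help adapting a published marker divergence fit for the mutation rate, which will be approximate and will miss small effects.

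Transfers select for performance across nitrogen depletion and recovery, so choose the chemostats if you specifically need constant low nitrogen, accepting only four replicates and some weekend checks. I'd skip the turbidostat, which normally keeps nutrients plentiful and would add lighting differences.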